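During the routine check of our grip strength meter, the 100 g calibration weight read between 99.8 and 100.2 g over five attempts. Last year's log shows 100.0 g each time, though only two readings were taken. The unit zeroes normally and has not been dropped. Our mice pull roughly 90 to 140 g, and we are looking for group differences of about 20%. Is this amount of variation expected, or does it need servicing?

That amount of variation is expected, and the meter doesn't need servicing. Your readings are within 0.2% of the true value, whereas a 20% difference in your mice is about 18 to 28 g, roughly a hundred times larger. Repeated pulls from the same mouse will vary far more than the meter does.

Last year's log isn't evidence that anything has changed, because two readings can easily agree by chance. A slight swing of the weight or a difference in how it is placed is enough to produce a few tenths of a gram, especially in peak mode, which captures the small jolt as the load goes on. For the steadiest check, use the continuous reading mode, zero with the attachment fitted, load along the sensor's axis and let the weight settle. Remember to switch back to peak mode before testing animals.

Log all five readings as a pass and carry on. If your procedure doesn't already have an acceptance limit, use the manufacturer's tolerance, which is often quoted as a percentage of full scale rather than of the reading. Failing that, within 1 g at 100 g is a sensible working limit for your purpose. At the next routine check, you could add 50 g and 150 or 200 g weights to bracket the range your mice pull. I'd only send it away if it repeatedly missed that limit, failed to return to zero, drifted under a steady load or had been overloaded.

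Technique will matter much more to your results. Keep to one operator who is blind to group, pull horizontally at a slow, steady speed, and take three to five pulls per mouse with about a minute of rest between them. Decide beforehand whether to use the mean or the best pull, and record body weight on the same day.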